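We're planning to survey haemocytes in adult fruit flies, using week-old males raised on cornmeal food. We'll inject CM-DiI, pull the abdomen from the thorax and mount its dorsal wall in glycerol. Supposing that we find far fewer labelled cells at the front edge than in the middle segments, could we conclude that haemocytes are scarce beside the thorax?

Not on that alone, because your low count would coincide with the place where the specimen was ripped apart. Damage can make other tissues stainable, and their signal can drown out the cells of interest.

In mosquitoes, disrupted flight muscle takes up CM-DiI and obscures haemocytes in the thorax and first abdominal segment. Your flies also have large flight muscles near the tear, so I suspect an undercount, though the mosquito result doesn't establish one in flies.

Borrow the mosquito remedy as a check. Chill labelled flies, move the wings aside and count the front segment through the intact dorsal cuticle, provided that cells are visible there. Then dissect and recount the same individuals. If masking is responsible, counts should fall as fluorescent fibres appear, and you should base that part of the survey on intact animals.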